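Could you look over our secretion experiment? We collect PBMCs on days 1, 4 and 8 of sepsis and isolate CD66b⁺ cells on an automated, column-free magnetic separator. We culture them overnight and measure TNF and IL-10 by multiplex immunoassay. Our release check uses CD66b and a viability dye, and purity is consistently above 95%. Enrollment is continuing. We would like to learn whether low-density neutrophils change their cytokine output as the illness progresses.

A quick analysis could report that neutrophils change their secretion when what changed was the number of monocytes in each well. CD66b beads can retrieve CD66b-low CD14⁺CD15⁻ monocytic cells from septic PBMCs together with CD66b-high granulocytic cells, and your release check accepts both.

1. Make CD14 part of every check, before and after separation. Include CD15, CD11b, CD33 and HLA-DR for phenotyping.
2. Display CD66b against CD14 for live singlets, with scatter limits wide enough for monocytes. Use fluorescence-minus-one controls to define positivity and the visible clusters to separate low from high.
3. Record both proportions at each visit, and see whether cytokine output follows the monocytic share.
4. To attribute secretion to granulocytes, culture sorted CD66b-high CD14⁻ cells, or remove CD14⁺ cells beforehand and confirm their removal.
5. Describe the completed cultures as CD66b⁺ cells enriched from PBMCs that may contain both lineages.

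Evidence on how often this mixture occurs is limited, so let your own plots establish its extent on your separator.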